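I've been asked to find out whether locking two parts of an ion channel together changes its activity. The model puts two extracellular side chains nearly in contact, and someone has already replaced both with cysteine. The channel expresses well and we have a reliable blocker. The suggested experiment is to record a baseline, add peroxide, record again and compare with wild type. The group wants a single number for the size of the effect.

First I'll add both single mutants and try 1 µM copper sulfate for about 40 seconds on all four constructs. Such a short, weak exposure can join the pair while leaving the controls alone. Peroxide, by contrast, can remove a large share of current through just one free cysteine. Wild type has neither of my cysteines, so the suggested comparison would silently fold that loss into my number.

I can't assume copper is harmless, since sensitivity varies between species and the dose has little testing behind it. I'll begin with wild type. To believe in a link, I need a change confined to the double mutant that remains after rinsing and disappears with a minute of 10 mM DTT. If nothing happens, I'll reduce, wash and retry, in case the pair was already bonded.

Other cells can have 0.045% peroxide for three minutes, one minute of rinse and two of DTT. Unrecovered extra inhibition in either single would warn me against that reagent.

My number will come from the oxidant that moves the controls least. Using fractions of blocker-sensitive current remaining, I'll multiply the two singles and divide by wild type to approximate the unlinked response. Inhibition is one minus the double mutant's fraction divided by that prediction.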